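When you try an additive to rescue shoot regeneration after Agrobacterium inoculation, the stage at which you give it can decide whether it works. In cotyledonary petioles of the highly regenerable Chinese cabbage accession L68, inoculated with strain GV3101 and grown without kanamycin or hygromycin, explants from seedlings germinated on 50 µM tenoxicam make about 40% more shoots. The same dose during co-cultivation or shoot induction gives no gain. If you added it only alongside the bacteria or afterwards, you would wrongly discard it as useless.

Even in accessions that regenerate well, inoculation and co-cultivation together cost roughly one to two thirds of the shoots. The bacteria probably cause part of this loss, though the dip, dark incubation and different medium may contribute. One possible explanation for the tenoxicam gain is that it dampens plant defences before the bacteria arrive. Another is that it, or its solvent, makes seedlings yield explants that regenerate better with or without bacteria.

Germinate seed for 4–5 days on medium containing 50 µM tenoxicam, and leave it out of later media. Expect only a partial recovery. Also tune auxin on inoculated explants. In L68 at 4 mg/L 6-BA, raising NAA from 0.2 to 0.5 mg/L gives about a quarter more shoots after inoculation, but that gain disappears at 0.6 mg/L. Use 0.5 mg/L in both co-cultivation and shoot induction for this accession, without assuming that the tenoxicam and NAA gains add up.

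To check in your material, germinate seed on tenoxicam or solvent alone, then inoculate or mock-inoculate each group with identical co-cultivation. Count total and transgenic shoots after 25–30 days on shoot induction medium, tracking which explant each came from. A gain in total shoots only with bacteria points to protection from infection, while a similar gain in both groups points to a general effect on regeneration. Without selection, only about 2% of L68 shoots are transgenic, and more total shoots need not mean more independent transgenic plants.

Start with a genotype that already regenerates well, and don't assume that the benefit carries over to other genotypes, strains, explants or crops, or to antibiotic selection. Tenoxicam reportedly helps transformation in some species but can fail in others, including Brassica rapa, the species to which Chinese cabbage belongs.

For L68 regenerated without inoculation, the usual 0.2 mg/L NAA remains right, and 0.5 mg/L nearly halves the shoots.

If inoculation is costing you shoots, try tenoxicam at germination before rejecting it, and keep it for transformation if it gives you more independent transgenic shoots than solvent alone.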